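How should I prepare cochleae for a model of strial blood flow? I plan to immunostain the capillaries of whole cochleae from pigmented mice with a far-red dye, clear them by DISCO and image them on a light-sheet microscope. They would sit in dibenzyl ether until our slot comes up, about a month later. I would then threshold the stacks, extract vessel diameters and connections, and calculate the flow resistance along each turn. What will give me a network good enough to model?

Change the clearing before you think about thresholds. Almost every stained, DISCO-cleared cochlea from a pigmented mouse acquires nonspecific fluorescence in the stria vascularis once it has spent more than one to two weeks in dibenzyl ether. This shows mostly in far-red and near-infrared, and it can outshine the antibody label. A threshold could then widen your vessels or join ones that are separate. Resistance in a simple tube varies inversely with the fourth power of its diameter, so even modest errors would carry a long way into the model.

For a wait like yours, use ethyl cinnamate. Labelling is more reliable than with DISCO, signal-to-background is better, and both signal and background can hold steady for up to several weeks. You lose a little transparency and may still see strial pigment.

1. Decalcify and stain as planned, including some cochleae that receive everything except the primary antibody.
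2. At room temperature, give them an hour each in 20, 40, 60, 80 and 100% ethanol.
3. Leave them overnight in fresh 100% ethanol.
4. Move them into ethyl cinnamate for at least one night.
5. Borrow a little microscope time to image the controls on the first day, and save the settings.
6. Image those controls again at the same settings during your main session. Any strial fluorescence that has risen in them is nonspecific, and you should resolve that before extracting vessels.

Should you need the extra transparency of DISCO, time the clearing to finish less than a week before your slot. Don't assume that you can clear by DISCO now and park the samples in ethyl cinnamate, since that route needs its own check with the same controls.

With a month to wait, clear directly in ethyl cinnamate, and build the flow model once the controls show a steady background.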